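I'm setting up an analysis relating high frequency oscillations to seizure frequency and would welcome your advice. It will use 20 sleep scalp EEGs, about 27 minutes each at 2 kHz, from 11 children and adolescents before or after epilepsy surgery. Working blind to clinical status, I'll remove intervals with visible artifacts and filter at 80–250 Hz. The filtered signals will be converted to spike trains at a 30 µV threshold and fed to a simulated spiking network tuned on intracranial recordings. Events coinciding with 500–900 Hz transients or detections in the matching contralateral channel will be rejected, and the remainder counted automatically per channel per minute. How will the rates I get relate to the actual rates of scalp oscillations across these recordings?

Your network only sees what the spike encoder passes, so I would start with amplitude. Scalp ripples are typically a few microvolts, roughly 1–10 µV after filtering, whereas intracranial ones can reach tens or more. Whether 30 µV is a level crossing or a change between spikes, nearly all real scalp events will generate no input. What does cross will mostly be muscle, electrode transients or ringing from sharp discharges. Your rejection rules will remove some of that but cannot restore missed ripples.

Intracranial tuning might also rank recordings differently from another detector. That worries me much less, because ripples have broadly similar frequencies and durations at both sites, so a properly scaled input should preserve large rate differences.

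As written, expect rates at or near zero, with occasional counts reflecting artifacts more than oscillations. They won't be a consistent fraction of the true rates, and a missing relationship with seizure frequency would tell you nothing. Check that 30 µV refers to voltage at the electrode, with no intervening gain. If it does, set the threshold from each channel's quiet ripple-band baseline, probably around a microvolt or a few. Confirm recovery of visually marked and injected 2–10 µV ripples, then fix the settings before unblinding.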